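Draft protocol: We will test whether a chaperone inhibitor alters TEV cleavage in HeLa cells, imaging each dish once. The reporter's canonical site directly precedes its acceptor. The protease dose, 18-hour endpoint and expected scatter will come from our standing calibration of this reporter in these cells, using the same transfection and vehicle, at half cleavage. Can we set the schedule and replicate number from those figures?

Comments: Cumulative photobleaching is no concern, since no dish is revisited.

Planning from existing numbers goes wrong when they describe a different class of case and import its rates. With TEV, purified digests promise too much, because in cells a site next to a folded domain can remain mostly uncut overnight, probably from limited access.

Your figures involve no such transfer. They describe this very junction in these cells, so any slowness is already included. Proceed as drafted.

1. Use the calibrated dose and image at 18 hours.
2. Choose the number of independent transfections from the known variation between them and the smallest effect of interest.
3. Compare inhibitor with vehicle, normalising each to its protease-free control.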